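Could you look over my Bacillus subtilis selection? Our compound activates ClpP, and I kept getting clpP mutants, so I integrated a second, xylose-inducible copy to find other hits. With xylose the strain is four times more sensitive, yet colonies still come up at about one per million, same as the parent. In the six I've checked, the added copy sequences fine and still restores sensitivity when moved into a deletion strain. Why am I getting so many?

My best bet is that you're still getting mutations in native clpP, which you haven't mentioned checking. An unchanged frequency suggests that one mutation is still enough. Your transfer and the fourfold sensitization show that the added copy works, but not that it can mask a mutant one.

1. The native allele may be dominant negative. ClpP is a tetradecamer, and even ordinary assembly-defective subunits can trap good ones in inactive complexes, so such alleles needn't be rare. Look for missense changes or small in-frame deletions. More copies may not lower the frequency at all. Matching their expression to the native gene's might help, but that is untested.

2. The added copy may contribute too little during selection. ClpP activators can induce the stress-responsive native promoter, letting mutant subunits swamp good ones. Check by blotting for ClpP in both starting strains, with and without xylose and compound. Stops and frameshifts would suggest that the added copy alone is insufficient. Use 0.5 to 1% xylose in both the preculture and plates, omit glucose, and confirm that your complemented deletion strain dies on those exact plates at your selection density.

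3. Your dose may be too low. If you lowered it to match the sensitized strain, a mutation affecting xylose uptake or induction, or modestly increasing efflux, could suffice. Select at four or more times the parent's MIC, or switch to a constitutive promoter, though neither is likely to stop native clpP mutants.

To separate these, sequence native clpP and its promoter in all six, using flanking primers that exclude the added copy. Alongside that, measure MICs over a wide range, with and without xylose, against both starting strains. High resistance points to the native copy, while intermediate resistance can come from a mutant added copy and needn't mean a new target. A return to parental sensitivity with no xylose response suggests lost induction. If you find a missense allele, rebuild it in the clean two-copy strain, where resistance despite induction would confirm dominance.

If both copies and their promoters are intact and resistance is stable on restreaking, sequence those genomes alongside the starting strain. They may be the hits you wanted, but expect few or none. Start the next selection from ten or so independent cultures to avoid picking siblings, and pilot any redesign before scaling up. Should clpP still dominate, try a transposon library in the two-copy strain, which largely avoids dominant missense alleles, though it will miss essential genes.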